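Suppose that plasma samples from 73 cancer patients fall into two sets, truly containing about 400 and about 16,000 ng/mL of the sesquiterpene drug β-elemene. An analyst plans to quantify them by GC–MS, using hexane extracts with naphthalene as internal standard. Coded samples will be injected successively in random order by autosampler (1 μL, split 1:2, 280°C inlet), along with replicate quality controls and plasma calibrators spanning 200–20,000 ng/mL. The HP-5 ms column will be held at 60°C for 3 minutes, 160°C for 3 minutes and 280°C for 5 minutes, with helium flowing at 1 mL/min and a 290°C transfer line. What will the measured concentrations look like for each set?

β-Elemene is a volatile, nonpolar hydrocarbon that extracts readily into hexane, vaporises in a 280°C inlet and chromatographs well on an HP-5 ms column. Naphthalene elutes earlier as a separate peak. Taking the ratio of their peak areas corrects for injection volume and much of the variation in extraction, while plasma calibrators account for recovery and convert that ratio to concentration.

The two sets differ fortyfold and are injected in random order, so the point to consider is whether a high sample could carry over into a following low one. Raising 400 ng/mL by 15% would take an extra 60 ng/mL, or about 0.4% of the preceding sample. With ordinary syringe rinsing, carryover of a volatile hydrocarbon should be roughly 0.1% or less. It has no polar groups to cling to active sites, the hot inlet is continuously swept with helium, and it elutes well before the five-minute hold at 280°C has finished clearing the column. Even 0.1% would add only 16 ng/mL, or 4%, which is within normal assay scatter.

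Both concentrations also fall inside the calibrated range. The low set is at twice the lowest calibrator and the high set at 80% of the highest, so neither needs extrapolation or dilution. If the extract volume is similar to the plasma volume, roughly 0.1 and 5 ng reach the column, which are comfortable amounts for GC–MS. The usual weighted calibration fit preserves accuracy at the low end, and random order spreads any drift across both sets.

The measurements will form two clearly separated clusters, centred near 400 and 16,000 ng/mL. Allowing roughly 10–15% for analytical variation, most low samples will read about 340–460 ng/mL and most high samples about 13,600–18,400 ng/mL, plus any true spread between patients. The fortyfold difference will be preserved, with no meaningful dependence on injection order.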